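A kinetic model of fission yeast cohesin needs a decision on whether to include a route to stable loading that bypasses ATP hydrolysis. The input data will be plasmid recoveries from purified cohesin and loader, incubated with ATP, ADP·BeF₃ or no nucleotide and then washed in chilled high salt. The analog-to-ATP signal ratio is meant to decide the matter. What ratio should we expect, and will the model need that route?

Start with what survives washing. Loaded cohesin contributes a signal L, and background contributes B. With ADP·BeF₃, a gripping intermediate also encircles the plasmid, outside the main ring, and contributes G. Schematically,

cold signal = L + G + B.

Subtracting the no-nucleotide reading leaves L + G. Expect a substantial analog-to-ATP ratio even if the analog's L is zero. Fitting that ratio would create a spurious bypass.

Separating the terms takes a second measurement. High salt at 32°C for 60 minutes eliminates the intermediate while ATP-loaded cohesin persists, giving

warm signal ≈ L + B.

So divide each washed reaction into an immediate sample, a sample given that treatment, and one kept in the same buffer on ice for the hour, which tests time in salt alone. For each treatment, calculate

R = (analog − no nucleotide) / (ATP − no nucleotide).

Expect R to fall sharply after warming. Read the change qualitatively, without converting it into a rate constant. If ATP retention holds and the analog drops to background, represent the analog product as an intermediate and leave the bypass out.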